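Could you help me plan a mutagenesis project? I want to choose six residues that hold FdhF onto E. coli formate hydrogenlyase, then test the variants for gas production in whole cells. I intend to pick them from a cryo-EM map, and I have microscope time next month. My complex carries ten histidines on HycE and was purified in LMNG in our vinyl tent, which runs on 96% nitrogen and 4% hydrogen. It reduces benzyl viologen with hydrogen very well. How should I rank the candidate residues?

The 4% hydrogen in your tent is what concerns me. Complex purified in that atmosphere keeps its hydrogenase activity but sheds nearly all its FdhF, so your map would probably have no interface from which to choose residues. Your viologen assay works without FdhF.

First, make a small new batch from fermentatively grown cells, working in air from lysis through grid freezing. Keep your tag and detergent.

Second, collect the earlier main gel-filtration species, since the later one lacks HycC and HycD. Look for a co-eluting 80 kDa band and identify it by mass spectrometry. Load your tent sample alongside, because this behaviour has been described by only one laboratory. Check the yield before scaling up.

Third, expect only some particles to carry FdhF, and classify for those before refining.

Finally, rank residues by how clearly they form buried contacts or salt bridges between FdhF and HycB or HycF, leaving metal ligands alone. Air damages the [NiFe] site and can detach the membrane arm, so distrust details in those regions. Your whole-cell tests will help show whether the contacts of the air-exposed complex matter in vivo.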